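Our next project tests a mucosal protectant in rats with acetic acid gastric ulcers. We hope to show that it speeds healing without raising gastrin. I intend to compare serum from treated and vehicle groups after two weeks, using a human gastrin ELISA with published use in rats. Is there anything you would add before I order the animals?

A quick claim of "no gastrin increase" could credit your drug for an assay's blind spot. In mice, a previously used human kit reportedly overlooks known high gastrin, which makes yours worth checking in rats. Add about four rats on an omeprazole regimen established to raise gastrin, plus four age-matched controls. Fast all animals alike, handle their blood cold and assay everything together, keeping aliquots. Make your claim only if the omeprazole group stands out as expected. If it doesn't, set the null aside and remeasure with a rat-validated assay.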